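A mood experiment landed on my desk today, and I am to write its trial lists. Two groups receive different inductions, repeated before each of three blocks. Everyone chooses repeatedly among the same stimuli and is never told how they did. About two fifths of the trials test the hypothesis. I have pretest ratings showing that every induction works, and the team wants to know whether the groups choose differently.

My instinct is to deal the critical trials out equally, but that assumes each induction changes behavior as much as the first. The ratings only tell me how people say they feel. They can stay well separated while the difference in choices dwindles. Equal shares could cost me a third to a half of the effect, which means doubling or tripling the sample.

So I will fill block one with critical trials and only the fillers I cannot do without. Two fifths will not fit, so the remainder goes at the very start of block two, with items counterbalanced between those blocks. Secondary trials come last, and I must warn the team that they may understate mood effects.

We should preregister the first-block contrast. I will fit a mixed-effects logistic regression with group, block and their interaction, numbering blocks from zero so that the group coefficient gives the initial effect.

How sure am I? The evidence is slim and the cause is unknown. I will ask for a pilot and plot choice differences across and within blocks, especially if ours run much beyond 30 trials.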